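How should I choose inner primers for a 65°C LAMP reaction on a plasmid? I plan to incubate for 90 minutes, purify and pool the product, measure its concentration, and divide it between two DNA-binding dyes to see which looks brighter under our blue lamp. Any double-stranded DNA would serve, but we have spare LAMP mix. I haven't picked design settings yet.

The setting one might question is the length of F1c and B1c, since these fold onto their own strand but are sized by a formula for separate strands. That probably makes them longer than necessary, and may favour unwanted primer interactions. In a detection assay, delays and false products matter enough to justify screening both stems at 12-17 nt.

Your reaction could suffer from either without changing which dye wins. Primer-derived DNA is still DNA, both dyes receive the same pool, and you measure the amount after amplification has finished.

Use the defaults, with F1c and B1c at 20-22 nt and Tm near 65°C, and order a single set. Give each dye an equal mass of the pooled product, and view each beside its own dye-only tube under the same lamp.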